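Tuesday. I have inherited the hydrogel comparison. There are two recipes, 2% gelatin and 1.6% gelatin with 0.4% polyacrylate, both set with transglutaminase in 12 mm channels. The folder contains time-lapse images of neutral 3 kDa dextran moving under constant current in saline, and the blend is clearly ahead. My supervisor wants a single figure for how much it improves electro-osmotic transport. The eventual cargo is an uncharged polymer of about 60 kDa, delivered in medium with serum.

My first impulse is to divide the two speeds and be done. That assumes either that such watery gels hinder nothing, or that hindrance is equal in both and cancels. I cannot justify either assumption, because matching total solids does not match the pores.

In crosslinked gelatin, I should be prepared for 70 kDa dextran to show only half the mobility of 3 kDa. With polyacrylate, the trend can flip, and the big one may be around 50% faster. My quick answer could therefore be just a third of the benefit for our cargo. Perhaps gelatin sieves, while the blend keeps big molecules in its faster pores, but that is unconfirmed. The pattern itself has little evidence behind it, and labs do not all agree, so I have to see it in our recipes.

I will run 3, 10 and 70 kDa dextrans through both gels, with three channels or more per combination. That is the essential change. I will also switch to our serum medium, since serum can cut mobility in gelatin by more than a third.

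Constant current will not give me matching fields, so I need each channel's resistance to get E = IR/L, with L = 0.012 m. I will film each front with the current on, film equally long with it off to estimate diffusion, and take μ = (v_on − v_off)/E. After long runs I will read resistance again, in case a rise points to polyacrylate loss.

Then I will plot mobility by size without forcing a downward slope. For each gel, S is the 70 kDa mobility over the 3 kDa mobility, and ratio_large = ratio_small × S_blend/S_gelatin. Only if the two S values match within error can one ratio serve for both sizes. A fast 70 kDa front calls for a check on the label's charge, though it may well be real.

My supervisor will get three ratios, with the 70 kDa one marked as closest to our cargo. Unless the curves are flat, I will label them as tracer transport.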